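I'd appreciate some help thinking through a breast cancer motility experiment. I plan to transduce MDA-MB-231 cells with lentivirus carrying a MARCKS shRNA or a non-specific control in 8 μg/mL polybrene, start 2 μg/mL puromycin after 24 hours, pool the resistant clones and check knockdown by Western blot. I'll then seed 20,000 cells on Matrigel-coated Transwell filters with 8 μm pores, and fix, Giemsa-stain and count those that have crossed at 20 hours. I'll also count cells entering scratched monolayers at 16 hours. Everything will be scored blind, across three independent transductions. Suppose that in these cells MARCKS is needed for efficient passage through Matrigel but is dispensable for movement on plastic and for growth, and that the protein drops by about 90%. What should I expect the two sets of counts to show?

Let's ask what these assays need from the cells. Matrigel Transwells rely on cells that attach, penetrate basement membrane, squeeze through 8 μm pores and stay on the underside. MDA-MB-231 cells do all of this well, and 20 hours is a reasonable window, assuming we use the usual serum attractant below. We should get enough control cells to see a reduction clearly.

The scratch assay is easiest to read in cells that advance as a sheet. Ours are loosely connected and wander in individually, which makes a wound edge hard to trace. But we are counting cells that enter the gap, so the readout suits them. Division adds some cells over 16 hours, but with growth unaffected, it adds about equally to both groups.

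The knockdown relies on the hairpin acting mainly through its intended target. Could it silence something else? It could, and a non-specific control wouldn't share those targets, nor would three transductions remove them. To overturn our prediction, though, it would have to substantially alter movement or growth on plastic, or restore invasion enough to offset a 90% loss of MARCKS. Nothing here points to either, and pooling clones limits clonal quirks. A second hairpin or an shRNA-resistant rescue would strengthen the attribution to MARCKS, without changing what we expect.

So we should see clearly fewer knockdown cells than control cells on the underside of the Matrigel-coated filters at 20 hours, consistently across the three transductions. The count probably won't reach zero or fall by exactly 90%, because invasion needn't scale with protein level and some cells will retain MARCKS. In the scratches at 16 hours, we should see about the same number of cells in both groups. Together, those counts would indicate impaired invasion through Matrigel with movement on plastic preserved.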